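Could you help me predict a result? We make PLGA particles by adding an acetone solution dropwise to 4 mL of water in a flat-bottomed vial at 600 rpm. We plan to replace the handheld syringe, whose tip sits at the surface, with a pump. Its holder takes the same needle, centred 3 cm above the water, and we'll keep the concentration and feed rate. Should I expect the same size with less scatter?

The holder changes how the feed arrives, since each drop will now land with some speed. A stirrer can only distribute what reaches its currents, and a fall probably drives material into them that would otherwise linger at the top.

Your particles form while acetone and water mingle, so quicker mixing could make them smaller. I would suspect a shift in the mean, which you might wrongly put down to the pump's steadier flow.

For single drops entering a few millilitres of briskly stirred aqueous ethanol, a fall of about 3.5 cm shortens mixing five- to eightfold. Doubling the speed gives only three- to fivefold, although with weak stirring the fall may give nothing. Your vial, solvent and sustained feed are different, so those figures need remeasuring.

Try 0, 1.5 and 3 cm above the liquid, each at 300, 600 and 900 rpm. Film at least four tracer additions per combination, and compare the mixing times against their scatter. Then make particles at the promising settings, and fix the holder and speed according to size, polydispersity and yield.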